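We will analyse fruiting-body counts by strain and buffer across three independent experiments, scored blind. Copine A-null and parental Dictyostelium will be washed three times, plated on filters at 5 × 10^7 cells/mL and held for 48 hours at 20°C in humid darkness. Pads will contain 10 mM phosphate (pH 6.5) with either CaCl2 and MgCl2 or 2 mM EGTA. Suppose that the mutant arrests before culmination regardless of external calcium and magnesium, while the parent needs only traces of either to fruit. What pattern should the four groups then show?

Let's draw a square with strains as rows and buffers as columns. The mutant row follows from our assumption: cells that arrest before culmination whatever the external ions will make no mature fruiting bodies on either pad. The parent with calcium and magnesium should fruit normally, since development takes about a day and we allow two.

The box that needs thought is the parent on EGTA. Could three washes and a chelator remove even the traces it needs? For that, we would have to deplete both ions, because either one suffices. EGTA strongly prefers calcium to magnesium, and protonation weakens its binding at pH 6.5. Its apparent dissociation constant there is roughly a few micromolar for calcium, but tens of millimolar or more for magnesium. At 2 mM it will therefore hold free calcium very low while leaving nearly all the magnesium free. We add no magnesium to those pads, but washing doesn't empty the cells' internal stores, and a dense population will supply traces through efflux and occasional lysis. The parent's requirement should still be met.

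We might also wonder whether low calcium slows the parent enough to resemble an arrest. It would have to roughly double the developmental time to leave us with no fruiting bodies at 48 hours. That is unlikely when the ion requirement is satisfied, although modest changes in aggregate size and number are possible.

We should therefore see plenty of fruiting bodies from the parent on both calcium/magnesium and EGTA pads, though not necessarily identical counts. The copine A-null cells should give none or almost none on either, remaining as pre-culmination structures such as fingers or slugs. The pattern is a large strain effect with little buffer effect or interaction: EGTA does not make the parent resemble the mutant, and added ions do not rescue the mutant.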